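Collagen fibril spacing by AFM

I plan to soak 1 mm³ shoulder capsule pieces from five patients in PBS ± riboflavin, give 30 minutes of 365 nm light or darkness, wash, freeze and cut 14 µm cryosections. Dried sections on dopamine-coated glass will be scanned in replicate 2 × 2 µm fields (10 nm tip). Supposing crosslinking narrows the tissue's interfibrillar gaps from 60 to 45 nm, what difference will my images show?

The gaps between fibrils in native capsule are held open by water and hydrated proteoglycans. Drying could disturb fibril alignment, although a section stuck to glass should keep its broad orientation. Spacing is much more vulnerable. Water makes up roughly two thirds of the tissue, and as it leaves, capillary forces pull neighbouring fibrils together, the fibrils shrink, and cracks open between bundles. These movements can reach tens of nanometres, exceeding the 15 nm you want to detect.

Drying both groups alike won't cancel this, because gaps of 60 and 45 nm can both close almost to contact, leaving grooves that a 10 nm tip cannot fully enter. Crosslinked tissue might also resist collapse differently, which could even reverse the apparent effect.

To measure native gaps, keep the sections wet and scan in PBS, ideally checking against unfrozen tissue. As planned, your images will probably show closely packed fibrils in all groups, with no difference that you could reliably read as the change from 60 to 45 nm.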